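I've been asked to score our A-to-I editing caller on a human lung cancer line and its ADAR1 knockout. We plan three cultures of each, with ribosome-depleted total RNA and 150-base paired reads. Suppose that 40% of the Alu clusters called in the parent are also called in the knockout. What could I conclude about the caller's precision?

I would be disabling one maker of a product, then counting a product that carries no mark of its maker. Anything else that can do the job will keep the count up, and I could easily misname what remains. DNA-binding work has a similar trap: removing a methyl group that a protein recognises can leave affinity almost unchanged, probably because the complex shifts and gains energy elsewhere.

My second maker is ADAR2, whose inosines also read as G. Total RNA includes plenty of introns, where it is known to work. Reporting 60% precision could therefore blame the caller for finding real editing.

So I couldn't conclude much, because an ADAR1 knockout isn't an editing-free control. Even in non-neural cells, ADAR2 can sustain nearly half of clustered Alu editing. Labs disagree on this, so I need our own figure. I'll request an ADAR1/ADAR2 double knockout and recount the parental clusters in all three genotypes as G/(A+G). Well-covered clusters that fall by at least 85% in the double will count as real, unchanged ones as false, and the rest as ambiguous. I'll use the single knockout only to measure ADAR1 dependence.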